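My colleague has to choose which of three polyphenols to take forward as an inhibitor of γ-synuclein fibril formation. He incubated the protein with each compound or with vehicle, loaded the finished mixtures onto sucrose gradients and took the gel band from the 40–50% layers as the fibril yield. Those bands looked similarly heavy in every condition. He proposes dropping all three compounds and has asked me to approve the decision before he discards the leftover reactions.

Hold the decision until fibril yield has been measured by pelleting in plain buffer. The heavy bands could contain dense oligomers, which can travel as far as fibrils in sucrose. A compound that diverted protein from fibrils into those oligomers would look inactive in his assay.

He should mix each leftover without sonicating, keep an unspun portion, and centrifuge the remainder at 100,000g for 30 minutes. Dividing the supernatant concentration by the unspun concentration gives s. The compounds should be ranked against vehicle on 1 − s, provided microscopy shows that the pellets are fibrillar.

Next he should find out what the spared protein became, since soluble protein need not be monomer. Run each supernatant promptly through 10–50% sucrose at 113,000g for 4 hours. With m as the share of recovered protein running like fresh monomer, monomer is s × m and oligomer is s × (1 − m). Check recovery, and image the deepest fraction for stray fibrils.

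This overlap is known chiefly from one variant, so the compounds may indeed be inactive. His present gels cannot settle that.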